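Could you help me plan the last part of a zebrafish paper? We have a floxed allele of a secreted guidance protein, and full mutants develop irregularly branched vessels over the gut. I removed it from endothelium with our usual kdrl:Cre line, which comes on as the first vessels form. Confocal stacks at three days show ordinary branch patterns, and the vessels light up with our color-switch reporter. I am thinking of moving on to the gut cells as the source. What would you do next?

Measure deletion in the endothelium and repeat the cross with a second endothelial driver before you rule the vessels out. A trusted early line can give normal anatomy where a later line uncovers a defect. Starting early does not ensure that Cre recombines your particular allele efficiently, and a minority of intact cells may secrete enough protein for the whole plexus.

Begin by sorting endothelial cells while the gut vessels are sprouting. Use an endothelial marker that does not depend on Cre, and quantify the floxed exon against an unaffected locus. Your color switch shows only that the reporter recombined. If a fraction p of alleles is gone, the null fraction lies between max(0, 2p − 1) and p. At 70% deletion, 30–60% of cells still have a functional copy.

Then bring in an independent line. An inducible fli1a driver is worth trying even though you would activate it later. Include identically treated Cre-only siblings, and consider flox/null fish if deletion is partial.

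Let the full mutant tell you what to score. Measure angles and spacing of identified branches, normalizing spacing to plexus size. Image on several days, concentrate on sprouts formed after each driver becomes active, and give the fraction of larvae affected.

If only one line produces a defect, compare how thoroughly and where each deletes. Activity in neighboring tissue must be excluded before you credit the endothelium. Do test the gut as well, but both sources could be required.

Findings vary among labs, and your first line may prove perfectly adequate. The sorted cells will let you check. Meanwhile, write: "No branching defect was detected in kdrl:Cre; flox/flox larvae at three days. As deletion may be incomplete, an endothelial requirement remains possible." Save "dispensable" for verified, timely, near-complete loss, ideally with both lines agreeing, and only for the stages and traits you scored.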